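If you studied mobile DNA, you'd probably assume that a few extra bases trailing an inserted element were too little to count. Yet they can be real cargo from its previous address. A minimum length removes all such events, and makes the remaining cargo look longer than is typical.

Now think of following cell clones through their vector insertion sites. Demand near-perfect agreement with the reference genome, and the largest clone can disappear, possibly because its flanking DNA differs. These filters don't err at random. They keep missing the same kind of thing.

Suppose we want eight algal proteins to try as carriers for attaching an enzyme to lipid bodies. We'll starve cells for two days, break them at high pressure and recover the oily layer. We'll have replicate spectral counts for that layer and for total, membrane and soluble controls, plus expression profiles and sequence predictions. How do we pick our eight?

We have to eliminate most candidates without seeing them work. Whenever we do that from a portrait of the ideal, real examples that don't resemble it go missing. Our portrait would be enriched, induced by starvation and equipped with a hydrophobic anchor. Those are our length and identity filters.

And here is something you have to know about these crude preparations. An abundant, genuine coat protein can show no enrichment over any control. Perhaps debris lowers its share of the oily layer while stray droplets raise its share elsewhere. We could discard an excellent carrier.

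So divide each count by protein length, normalise by the sample's sum, and average. Among reproducible proteins, the top 10% need no other credential. Remove obvious contaminants and choose from the top, keeping a couple that are unenriched. Don't favour scarce proteins for their induction, or insist on anchors. This ranking has limited support, so verify each fusion with a lipid stain. And if droplets are intact and the known coat protein plentiful, its ratio should neither define your threshold nor make you abandon the preparation.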